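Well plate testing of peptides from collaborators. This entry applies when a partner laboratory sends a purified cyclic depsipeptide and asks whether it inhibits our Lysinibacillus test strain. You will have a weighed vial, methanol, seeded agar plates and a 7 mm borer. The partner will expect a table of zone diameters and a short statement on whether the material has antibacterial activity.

1. Prepare one stock and dilute it to deliver 0.05, 0.5, 5, 50 and 100 µg. Never test only the top doses: one peptide of this class works best near 5 µg and gives no zone at tenfold more. Neither the reason nor the frequency of this behavior is known, so find each sample's own best dose.
2. Load 50 µL per well and note mass and concentration, because it is unclear which determines the loss.
3. Use triplicates and a methanol well, so that scatter or solvent is not mistaken for activity.
4. If more peptide gives a smaller zone, test intermediate doses, because the active range has two ends to locate.
5. Repeat high-dose blanks next to an active dilution of the same stock on one plate. This excludes dead material and an insensitive lawn.
6. Word the reply from the full series. For rising or level zones, send the standard analysis. For declining zones, give the lowest active, best and highest active doses, without a rising or saturating fit. If all wells are blank, state that there was no activity at those doses in this assay.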